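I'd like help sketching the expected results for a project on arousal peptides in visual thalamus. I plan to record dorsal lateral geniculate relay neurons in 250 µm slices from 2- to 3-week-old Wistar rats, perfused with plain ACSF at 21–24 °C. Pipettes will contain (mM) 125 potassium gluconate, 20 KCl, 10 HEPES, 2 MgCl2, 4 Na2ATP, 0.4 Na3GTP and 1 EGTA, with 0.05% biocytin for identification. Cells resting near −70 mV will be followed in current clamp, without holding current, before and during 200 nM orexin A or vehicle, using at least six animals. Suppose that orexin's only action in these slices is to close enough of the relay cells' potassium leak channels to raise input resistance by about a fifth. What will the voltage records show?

Your pipette contains 24 mM chloride, putting its reversal near −43 mV in typical ACSF, so GABA-A currents will depolarise at rest. To create an apparent excitation, though, orexin would have to change chloride conductance or GABA release, which your premise excludes. Any standing chloride current is already in the baseline and vehicle records.

Dialysis could also weaken the response, but ATP and GTP support signalling, 1 mM EGTA is modest buffering, and roughly 1.3 mM biocytin is unlikely to interfere. Room temperature should mainly slow things down.

Raising resistance by a fifth removes a sixth of the total conductance. If all of that is potassium leak, the distance from the potassium reversal, roughly −100 mV, grows from 30 to 36 mV. If your −70 mV omits the gluconate junction potential correction, the shift will be nearer 3–4 mV.

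Sketch a slow depolarisation of roughly 4–6 mV, reaching about −65 mV over a few minutes and recovering slowly on washout, with vehicle traces staying flat. The h-current may trim the response, and small test pulses will give deflections about 20% larger. Most cells should remain silent, with an occasional low-threshold burst possible but sustained firing unlikely.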